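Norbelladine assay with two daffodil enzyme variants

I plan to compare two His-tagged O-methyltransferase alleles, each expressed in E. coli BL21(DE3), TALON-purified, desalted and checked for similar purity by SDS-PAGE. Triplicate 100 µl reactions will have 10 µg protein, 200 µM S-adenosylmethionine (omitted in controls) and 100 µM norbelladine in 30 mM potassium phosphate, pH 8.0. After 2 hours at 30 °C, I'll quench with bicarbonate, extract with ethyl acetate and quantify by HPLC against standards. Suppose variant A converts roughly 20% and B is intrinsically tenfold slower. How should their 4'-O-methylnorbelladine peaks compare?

Background methylation is worth considering because your no-SAM control wouldn't reveal it, and B's signal will be small. A makes about 20 µM product and B should make about 2 µM, so a shared background of 1 µM would noticeably compress the ratio. That much is unlikely, though. Uncatalysed transfer from 200 µM SAM is very slow under these conditions, and E. coli isn't known for appreciable catechol O-methyltransferase activity, particularly after TALON purification. An empty-vector preparation would confirm this, but I wouldn't expect a meaningful peak.

The other question is whether A slows enough for B to catch up. At 20% conversion, A still has 80% of its norbelladine and 90% of its SAM, so depletion alone would reduce its average rate by roughly 10% at most. Accumulating S-adenosylhomocysteine could inhibit it somewhat further, narrowing the gap without hiding a tenfold difference.

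Expect B's peak to be roughly a tenth of A's, or slightly more: about 2 to 3% conversion against 20%, or 0.2 to 0.3 nmol against 2 nmol per reaction. Extraction losses should affect both similarly. Make sure your standards extend down to B's level, and use an earlier time point if you need the precise rate ratio.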